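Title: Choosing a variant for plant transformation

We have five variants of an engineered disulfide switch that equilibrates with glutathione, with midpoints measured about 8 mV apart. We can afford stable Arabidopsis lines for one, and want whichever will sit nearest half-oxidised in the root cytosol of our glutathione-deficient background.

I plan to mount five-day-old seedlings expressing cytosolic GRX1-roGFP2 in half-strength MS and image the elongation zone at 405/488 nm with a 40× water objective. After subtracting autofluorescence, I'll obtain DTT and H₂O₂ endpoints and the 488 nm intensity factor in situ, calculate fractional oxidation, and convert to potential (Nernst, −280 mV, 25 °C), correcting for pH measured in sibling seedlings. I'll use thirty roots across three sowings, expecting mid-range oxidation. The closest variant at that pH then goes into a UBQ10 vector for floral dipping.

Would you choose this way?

With candidates only 8 mV apart, your choice depends on the absolute accuracy of the potential, so a small shared offset matters more than scatter between roots.

The imaging itself looks sound. Mid-range oxidation is where roGFP2 is most informative, and the fused glutaredoxin couples it to the same glutathione pool as your switch. In situ endpoints, autofluorescence subtraction and the 488 nm intensity factor cover the main errors in converting ratios to fractional oxidation. You also account for pH, and much of any remaining pH error should cancel if sensor and switch respond similarly. Low glutathione may slow equilibration, but that matters little for a resting measurement.

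The step those checks cannot test is inserting −280 mV. This is a conventional midpoint for roGFP2, and its measured value depends on titration conditions and the potential assigned to the reference redox buffer. Plausible values span roughly −270 to −290 mV. DTT and peroxide establish the ends of the fluorescence range but say nothing about the potential at its centre. Any error in that constant passes directly into every root's result, so all thirty could agree closely and still be displaced. Your variants' midpoints carry their own calibration, and nothing you describe puts them on the same scale as the sensor.

A mismatch of about 10 mV is therefore credible, and exceeds one step in your series. As a rough estimate for a two-electron couple, it would leave the chosen switch about 30 or 70 percent oxidised. That would still be responsive, but you could easily spend months making lines with the wrong variant.

I would keep the imaging and add one step before choosing: titrate purified GRX1-roGFP2 alongside the variants in the same glutathione buffers, at 25 °C and the measured cytosolic pH, and use those midpoints. Shared reference errors will then cancel. I cannot tell whether the winner will change, but I am fairly sure the risk justifies this check.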